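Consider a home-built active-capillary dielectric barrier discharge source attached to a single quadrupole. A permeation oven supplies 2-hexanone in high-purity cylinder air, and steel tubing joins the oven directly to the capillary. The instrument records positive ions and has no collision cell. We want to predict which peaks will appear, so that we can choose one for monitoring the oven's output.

Scarce water lets m/z 29, probably N₂H⁺, survive as the main reagent, so protonation can outweigh NO⁺ addition. Transfer from BH⁺ to M releases PA(M) − PA(B), where PA is proton affinity. Taking about 830 kJ/mol for the ketone and 494 for N₂ gives roughly 340, enough for cleavage. Expect collision-like fragments at 45 and 55, with hardly any MH⁺. Substituting water's 691 gives only about 140. Therefore, humidify three quarters of the flow steadily, wait at least eight minutes and monitor 101. Because this mechanism is inferred, check your source both ways.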